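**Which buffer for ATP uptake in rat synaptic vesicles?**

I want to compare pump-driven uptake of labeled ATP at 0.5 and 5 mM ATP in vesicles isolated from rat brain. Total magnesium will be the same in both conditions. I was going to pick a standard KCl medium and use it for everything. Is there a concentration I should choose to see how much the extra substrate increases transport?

Choose it by measurement. In bovine chromaffin granule membrane vesicles at pH 7.0 and 5 mM total magnesium, raising ATP from 1 to 8 mM moves the best chloride concentration from about 5 to 20 mM. A comparison in one medium then reflects both substrate and distance from the optimum. Whether rat synaptic vesicles do this needs testing, and peaks near 50 mM occur under other conditions.

Scan 0, 2, 5, 10, 20, 50 and 100 mM chloride in triplicate at each of your ATP concentrations, replacing omitted KCl with potassium acetate. For regeneration, use creatine kinase at 10 units per 0.5 ml with 0.5 mM creatine phosphate. Steer clear of phosphoenolpyruvate, phosphate and sulfate, which suppress chromaffin vesicle ATP uptake. Correct every point against its own 1 µM concanamycin B blank.

This tells you whether the peak moves, without telling you why. A curve that stays at background is inconclusive and needs repeating with a working assay. Keep a shared chloride concentration if one gives near-peak uptake at both ATP levels, and otherwise give each its own.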